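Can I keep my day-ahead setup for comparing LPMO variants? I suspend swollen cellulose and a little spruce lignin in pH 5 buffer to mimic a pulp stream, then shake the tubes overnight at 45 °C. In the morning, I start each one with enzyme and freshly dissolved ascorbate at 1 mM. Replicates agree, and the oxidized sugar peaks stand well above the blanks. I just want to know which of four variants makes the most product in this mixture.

Yes, you can keep it. Advance mixing is a concern when lignin is the enzyme's only source of electrons. In that case, a long warm wait with cellulose can reduce product even if nothing is taken out, and you would add dry, unwashed lignin together with the cellulose and enzyme.

Your reactions receive fresh ascorbate at the start. It reduces the LPMO directly, so the enzyme does not depend on whatever donor activity the lignin retains by morning.

Give every tube the same overnight treatment, enzyme loading and reaction time. Stop them identically, subtract the no-enzyme blank, and compare mean oxidized peak areas alongside the replicate scatter. Include ascorbate in that blank, because it contributes peaks of its own on anion-exchange chromatography. Report the ranking as applying to this mixture with ascorbate.

Experience with such waits is limited and inconsistent across labs, even for lignin alone. You can confirm your setup by including a few freshly mixed tubes of one variant in the next run and checking that they give similar areas.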